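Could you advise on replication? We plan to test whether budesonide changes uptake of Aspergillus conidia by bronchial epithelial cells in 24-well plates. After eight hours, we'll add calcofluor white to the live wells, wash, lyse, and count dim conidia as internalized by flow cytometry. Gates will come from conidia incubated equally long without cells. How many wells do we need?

Before choosing a number, consider that your score rests on a missing signal, with the cutoff set on specimens spared the experimental conditions. If those conditions weaken the signal, affected objects seem to have left a place they still occupy. Degenerating myelin poses this problem: confocal settings that show healthy sheaths can show gaps where thin membrane remains, probably because it is too faint.

Your cell-free conidia correspond to the healthy sheaths. Epithelial cells suppress conidia without engulfing them, and arrested germination probably leaves less wall material to stain. External conidia will enter your dim gate, inflating uptake and possibly burying any steroid effect. More wells would only make the wrong number more precise.

Since even time-matched controls miss this weak staining, spend your replicates on measuring position. Label all conidia before adding them and keep serum constant. At eight hours, fix, stain host membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes, and collect confocal z-stacks. Call conidia internal only when fully enclosed. For each treatment, start with 100–200 cell-associated conidia per well, in three wells in each of three independent experiments.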